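Morpholinos are used to make cells omit a chosen segment of an RNA. Flat cultures respond within days, whereas mature retinal organoids can respond increasingly over a month, possibly because the molecules enter slowly and persist. An assay timed for flat cultures can therefore reject one that works.

Brain slices infected with prions are used to test protective drugs. Those from normal mice take months to degenerate, so an endpoint adapted from fast, prion-protein-overproducing slices finds nothing to protect against. Both assays borrow a timetable under which an unfinished response reads as none.

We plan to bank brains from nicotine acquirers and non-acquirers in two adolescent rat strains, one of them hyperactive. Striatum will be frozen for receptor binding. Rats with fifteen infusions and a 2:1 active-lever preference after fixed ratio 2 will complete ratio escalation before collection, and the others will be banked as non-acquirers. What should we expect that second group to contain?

Here too, observation ends on a fixed date, so the negatives can include cases still on their way. The banking decision matches the early assay, and lever preference matches the delayed skipping or neuron loss. Expect a possible mixture of low-intake rats and substantial consumers that would have discriminated later, probably because low ratios give them little reason to choose. Mislabelling the latter could blur receptor differences and exaggerate the hyperactive strain's failure rate. Waiting alone, which suits the cultures, may not suffice where price also matters.

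1. Run saline controls of each strain concurrently, with identical cues.
2. Replace fifteen infusions with the upper 95% confidence limit of the saline mean for the same three sessions.
3. Advance all rats above it with patent catheters, including those without a lever preference.
4. Label those first reaching 2:1 in a preset escalation window as late acquirers. Do not reapply the intake threshold, because consumption falls with price.
5. Bank only low-intake rats and those that never discriminate as non-acquirers, matching collection ages.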